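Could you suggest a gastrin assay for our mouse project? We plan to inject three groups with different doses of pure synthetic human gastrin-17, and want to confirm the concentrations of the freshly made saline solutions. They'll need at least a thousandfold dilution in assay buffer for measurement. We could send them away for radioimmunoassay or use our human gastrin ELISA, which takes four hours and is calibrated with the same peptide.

Interference from the vehicle is the usual worry, but a thousandfold dilution leaves essentially just buffer.

What made me pause was a kit from one species turning up in work on another. An antibody grips a small part of its target, and a relative that differs there can go undercounted. That may be why a human ELISA can miss raised gastrin in mouse serum, although low sensitivity or serum background could also explain it.

For recognition to fail that way, however, the sample must hold a different form from the standard. Yours holds the calibrator peptide itself, freshly dissolved, and has never been inside a mouse. There's no serum, and you choose the concentration.

So use the ELISA as directed. Dilute each solution into the middle of the standard curve, run duplicates with the ordinary blanks and kit controls, and multiply back by the dilution factor.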